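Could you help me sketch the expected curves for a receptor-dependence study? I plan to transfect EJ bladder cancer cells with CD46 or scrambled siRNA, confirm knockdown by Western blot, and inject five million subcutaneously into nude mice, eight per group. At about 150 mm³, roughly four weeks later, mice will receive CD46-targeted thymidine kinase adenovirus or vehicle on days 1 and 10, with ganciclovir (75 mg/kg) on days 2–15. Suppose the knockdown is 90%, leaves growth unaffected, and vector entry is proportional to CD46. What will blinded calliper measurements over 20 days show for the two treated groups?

Transfected siRNA is a finite supply of RNA that cells cannot copy. It is degraded and diluted at each division, so in a proliferating line such as EJ, knockdown is usually strongest at roughly two to four days and fades over one to two weeks. The CD46 gene remains intact, and the protein returns as silencing wanes.

Your first vector dose comes about four weeks after implantation. By then, the tumours grown from CD46-siRNA cells should have essentially normal CD46. The Western blot will have correctly shown 90% knockdown in cells around the time of injection, but it will not describe the tumours you treat. Since entry follows CD46, both groups will take up similar amounts of vector.

Sketch two overlapping treated curves. Both start near 150 mm³ and, assuming the therapy is active, slow or regress to a similar degree relative to vehicle, possibly with regrowth after ganciclovir ends on day 15. That overlap would say nothing against CD46 dependence, because the receptor difference disappeared before you tested it.

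To get the comparison you want, use a CRISPR knockout or a stably integrated shRNA with a matched control, and confirm CD46 levels in spare tumours at 150 mm³. With lasting depletion, the CD46-low treated curve should run closer to its vehicle curve, while treated control tumours are more strongly suppressed.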